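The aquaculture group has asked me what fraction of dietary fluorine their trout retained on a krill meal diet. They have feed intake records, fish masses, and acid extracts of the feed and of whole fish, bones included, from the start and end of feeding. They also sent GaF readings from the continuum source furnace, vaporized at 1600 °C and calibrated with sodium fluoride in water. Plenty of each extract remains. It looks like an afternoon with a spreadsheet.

First I must rerun the extracts at about 1300 °C, choosing a point just past the signal peak in a 1000–1600 °C scan of standards and extracts. With excess gallium, modifiers and pyrolysis at 500 °C, that is enough heat to make GaF.

Going hotter lets bone minerals interfere more. At 1600 °C calcium can take away around a fifth of the signal, probably as CaF, while phosphate contributes more false absorbance. Fish and feed differ in minerals, so I cannot expect these errors to divide out of a ratio. Their sizes are poorly established, so I will test fluoride standards with and without matching mineral loads.

Each extract gets diluted to around 0.1 mg/L and read with and without a 0.1 mg/L addition at the same dilution. Integrated absorbances give c = 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample). Lingering phosphate structure calls for more dilution, since addition corrects only sensitivity.

After converting to fluorine masses, I can calculate retention as (final body fluorine − initial body fluorine)/fluorine eaten.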